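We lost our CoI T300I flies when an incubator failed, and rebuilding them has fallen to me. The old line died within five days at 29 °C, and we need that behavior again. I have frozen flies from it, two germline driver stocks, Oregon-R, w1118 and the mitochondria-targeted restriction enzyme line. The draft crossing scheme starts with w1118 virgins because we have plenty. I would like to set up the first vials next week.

The frozen flies are my most useful resource, because I need to recover their whole mitochondrial haplotype. T300I is only lethal alongside leucine 109 of CoIII. That variant causes no trouble alone, and most surveyed stocks have proline instead. Starting with w1118 would probably give me a perfect CoI read and a fly that thrives in the heat. No amount of backcrossing to males would fix it.

I will sequence the mtDNA coding region from the frozen flies and all four candidate stocks, without relying on their labels. The drivers deserve attention, since the first T300I mutant came from a driver stock. My donor must be the closest match with homoplasmic leucine 109. If none qualifies, I will request one.

If a driver qualifies, I will cross its virgins to enzyme males and follow daughters from then on. Recovered lines must be homoplasmic at both sites. I will keep a silent mutant from the same selection as a control and backcross everything to one nuclear background.

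Then I can expect death within five days and test a few vials. If they survive longer, CoIII gets rechecked first.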